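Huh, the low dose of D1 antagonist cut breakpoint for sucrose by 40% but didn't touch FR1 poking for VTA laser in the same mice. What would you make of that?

My first reading is that you've found a difference between schedules. Low doses of D1 antagonists tend to reduce willingness to work while sparing cheap responses, and FR1 costs almost nothing. Since both reward and schedule differ, you can't yet say that the laser reward is resistant.

I'd consider these in order:

1. The drug mainly affects effort. In that case, laser breakpoint should fall too, while FR1 for sucrose largely survives.
2. The stimulation is less rewarding under partial blockade, but still enough to keep FR1 poking at its ceiling. Shorter trains or lower power should then expose a drug effect. So might a lockout of about 1 s after each train ends, since weaker stimulation can fail to sustain responding across a gap. Tolerance for waits differs between labs, so pilot it without drug.
3. The drug was less active during the laser test. SCH 23390, if that's what you used, is short acting, so match the injection delay and look at your existing data in five minute bins for an early dip.

Intact poking argues against gross motor impairment, which makes it a useful control.

Next I'd run progressive ratio for laser at the same dose, counterbalanced with vehicle and with a couple of drug-free days between tests. Pilot ratios of 5 to 10 first, and use the lockout instead if laser responding collapses. Adjust the train beforehand so that baseline breakpoints roughly match those for sucrose, if possible, and keep food restriction constant. Add FR1 for sucrose to complete the comparison, scoring the early part before satiety sets in. If laser breakpoint still holds, try a higher dose alongside a locomotor check before concluding that the rewards differ in D1 dependence.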